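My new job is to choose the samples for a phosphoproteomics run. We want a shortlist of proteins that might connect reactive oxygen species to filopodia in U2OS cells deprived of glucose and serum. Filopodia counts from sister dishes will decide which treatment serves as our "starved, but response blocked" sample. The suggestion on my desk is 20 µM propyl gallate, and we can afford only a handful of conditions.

The whole shortlist depends on that sample really being blocked, and propyl gallate won't deliver it. At this dose it gives starved U2OS cells extra filopodia. I would either submit an enhanced response under the wrong name or see the counts and abandon a correct oxidant hypothesis. The response does depend on H₂O₂, so I should remove and supply that molecule directly.

For the blocked condition, I'll put 60 µg/mL catalase in the medium throughout the two-hour starvation, which strongly inhibits filopodia formation. Heat-inactivated catalase gives me a partner sample with the same added protein. For induction without nutrient loss, I'll treat fed cells with 0.2 mM H₂O₂ for two hours. The sister dishes will get identical treatments, with number and length recorded individually.

That makes five conditions to submit: fed, fed with peroxide, starved, starved with active catalase, and starved with inactive catalase. I'll give top priority to phosphorylation changes that appear with starvation, shrink with active enzyme, and reappear in the peroxide-treated fed cells.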